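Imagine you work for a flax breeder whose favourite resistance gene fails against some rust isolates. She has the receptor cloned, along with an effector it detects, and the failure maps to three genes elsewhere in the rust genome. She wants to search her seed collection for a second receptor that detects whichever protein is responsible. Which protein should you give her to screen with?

Her whole search depends on your first plate. Those isolates may still make the effector, which mapping overlooks if everyone shares it, and carry a suppressor at the mapped locus. Put a suppressor with the receptor alone and you see nothing. So test every candidate allele in flax protoplasts both with receptor alone and with receptor plus a fixed dose of effector. If only the colonising allele reduces death, and neither changes the baseline, hand her that version. One receptor's suppressor can be another's trigger, though her collection may hold no such receptor.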